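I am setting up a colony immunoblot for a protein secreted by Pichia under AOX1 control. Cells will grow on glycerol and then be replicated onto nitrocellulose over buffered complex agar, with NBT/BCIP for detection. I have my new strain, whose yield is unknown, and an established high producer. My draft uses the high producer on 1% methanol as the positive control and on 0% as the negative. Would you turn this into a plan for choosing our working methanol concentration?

Make an empty-vector strain your negative control. The high producer may look identical at 0 and 1%, which could lead you to discard a working assay. Removal from glycerol probably permits some expression, and protein collecting for hours can then max out the color reaction.

Plate all three strains at 0, 0.01, 0.03, 0.05, 0.1, 0.2, 0.3 and 1% methanol, housing the zero plates away from any vapor. Wash the membranes free of cells to remove their phosphatases. Use one development time per antigen, and be ready for color within half a minute. If the empty vector stains, troubleshoot washing and antibody specificity.

Select the concentration from your new strain's own series. A weak secretor may become visible across roughly 0.05–0.2%, making 0.2–0.3% a sensible candidate. If it is dark everywhere, lower doses will not reveal a gradient. Compare dilution series of supernatants from density-matched cultures on a Western instead.

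Full staining without methanol rests on slender evidence, so let your isolated zero plates show whether it holds for your strains.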